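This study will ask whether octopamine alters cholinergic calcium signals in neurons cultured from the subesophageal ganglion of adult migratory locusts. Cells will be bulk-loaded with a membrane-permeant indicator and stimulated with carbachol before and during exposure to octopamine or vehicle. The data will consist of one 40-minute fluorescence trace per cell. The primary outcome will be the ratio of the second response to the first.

Analysis will proceed only after indicator validation. Protocols from other insects may fail because cultured locust neurons rapidly sequester and discharge several common AM dyes, which could mimic inhibition or conceal enhancement. We will first try Cal-520 AM (8 µM, 90 minutes, 30 °C). Its suitability for this ganglion is unverified, so separate pilot dishes will receive the ionophore calcimycin (5 µM) at the beginning or at 40 minutes. Ratios will be interpreted only if both responses are strong and similar. Otherwise, we will revise the loading, shorten the session or inject the dye.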